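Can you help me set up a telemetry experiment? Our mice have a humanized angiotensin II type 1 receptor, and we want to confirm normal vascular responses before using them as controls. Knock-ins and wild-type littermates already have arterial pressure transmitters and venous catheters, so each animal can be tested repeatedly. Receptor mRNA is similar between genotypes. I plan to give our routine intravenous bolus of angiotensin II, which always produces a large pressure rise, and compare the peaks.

Build the comparison around a bolus near the bottom of the effective range. One chosen to give a large rise may produce matching peaks even when the humanized receptor is much less sensitive. The same applies to feeding in humanized MC4R mice, where a weakness apparent with about 40 pmol of ventricular α-MSH can vanish by 200 pmol, let alone the usual nanomole. That example is thinly supported and predicts neither your doses nor a defect in your line, so titrate for yourself.

1. Stay with angiotensin II, since it is what the mice naturally make.

2. Compare full concentration-response curves for the two receptors in cells expressing equal amounts, preferably with a direct G protein readout. The ratio of human to mouse half-maximal concentrations estimates the potency loss, k.

3. In littermates, space trial boluses three- to fivefold apart and find the smallest that reproducibly raises pressure beyond vehicle. This choice matters more than any other. Under response = maximum × dose/(dose + ED50), separation peaks at √k times the wild-type half-maximal dose, so even a sixteenfold loss is best seen at only four times ED50.

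4. Give every mouse vehicle, that small bolus and one about five times larger. Keep volumes equal, balance the order, and let pressure recover between injections. The larger bolus is your positive control and distinguishes weak sensitivity from inability to respond.

5. Test at a consistent time of day and express each peak relative to that animal's preinjection pressure. Fit the genotype-by-dose interaction, accounting for repeated measurements. Separate significance tests within each genotype cannot establish a difference.

Blunting at the small bolus alone indicates reduced sensitivity. If knock-ins respond to neither, follow up with a potent synthetic agonist and check receptor delivery to the cell surface. Unresponsive littermates mean the small bolus needs raising, whereas maximal peaks throughout mean it needs lowering. Compare resting pressure and body weight as well before accepting these mice as controls.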